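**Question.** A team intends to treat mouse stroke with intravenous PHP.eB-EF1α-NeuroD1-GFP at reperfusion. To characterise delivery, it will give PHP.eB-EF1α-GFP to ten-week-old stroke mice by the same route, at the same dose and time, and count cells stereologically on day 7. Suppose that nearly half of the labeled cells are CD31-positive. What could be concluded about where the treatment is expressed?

**Model answer.** The inference runs from a carrier holding a marker to the same carrier holding a regulator of gene expression. It assumes that contents have no influence on where expression is seen. Contents that alter their host cells may break that assumption, however accurate the counting.

The result would therefore establish only that the reporter labels endothelium heavily in injured brain. Calling the treatment half vascular would be a large overestimate: under these conditions NeuroD1-GFP labels mainly neurons, with around 1% endothelial cells at day 7. This direction cannot be deduced, and its mechanism is unknown.

Even with capsid and promoter held constant, expression must be mapped with the real cargo in the real disease model. The team should inject NeuroD1-GFP into stroke mice on the treatment schedule, sample at days 3 and 7 and the endpoint, and co-stain GFP with NeuroD1, CD31, NeuN and glial markers.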